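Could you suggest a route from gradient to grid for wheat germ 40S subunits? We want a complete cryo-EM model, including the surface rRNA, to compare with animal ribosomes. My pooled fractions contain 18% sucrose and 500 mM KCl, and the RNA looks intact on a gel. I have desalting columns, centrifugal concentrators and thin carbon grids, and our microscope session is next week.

Skip the desalting columns. Stripping out sucrose improves contrast, but free subunits may then aggregate or lose order in the surface rRNA you want, even on carbon.

Mix one volume of pool with five of diluent to reach 12% sucrose and 100 mM KCl. Using (6 × target − pool)/5, the diluent needs 10.8% sucrose and 20 mM KCl, alongside 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT. Concentrate directly to about 2 µM.

At the plunger, dilute tenfold with 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT, leaving 1.2% sucrose. Let 4 µL sit on glow-discharged carbon for 40 seconds at 4 °C, then blot and freeze.

These amounts rest on limited experience with human 60S, so try sucrose levels on either side, watching clumping and contrast. If surface helices are missing, however sharp the core, prepare again with more sucrose. Compare at 6 Å with matched particle counts before calling anything plant-specific.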